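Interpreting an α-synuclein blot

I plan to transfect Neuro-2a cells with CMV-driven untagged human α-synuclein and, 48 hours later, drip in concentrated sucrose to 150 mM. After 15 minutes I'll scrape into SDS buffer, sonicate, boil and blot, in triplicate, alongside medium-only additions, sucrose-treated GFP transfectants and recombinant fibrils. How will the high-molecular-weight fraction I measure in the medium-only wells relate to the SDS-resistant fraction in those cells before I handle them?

The medium-only wells report the starting state provided that handling neither creates SDS-resistant material nor badly distorts its detection. Adding a little medium causes essentially no osmotic change, and scraping into SDS rapidly dilutes and denatures the protein. Brief sonication and boiling under those conditions are unlikely to assemble aggregates, and α-synuclein has no cysteines to form disulfide-linked artefacts. Assemblies that dissolve in hot SDS are lost, but they fall outside the fraction being measured.

Overexpression could itself cause aggregation, either during the 48 hours or in response to any disturbance. To matter, it would have to convert an appreciable share of the protein into species that survive boiling in SDS. Untagged wild-type α-synuclein generally remains soluble over such a short period without seeds, and a medium addition is a very mild stimulus. Any aggregates already present would also be a true part of the baseline, which these wells would reveal, so they would not be credited to sucrose.

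Blotting can bias the ratio, because monomer washes off membranes readily while very large species transfer poorly. A severalfold bias would matter for an exact percentage, but would not turn a trace of aggregate into a major species. Fixing the membrane and retaining the stacking gel limit these effects. The fibrils show whether resistant material is detectable, and the GFP transfectants help identify bands unrelated to the transfected protein.

The high-molecular-weight fraction in the medium-only wells should therefore be a fair, semiquantitative reflection of the SDS-resistant fraction before handling, and both should be close to zero. The expected lane has a strong monomer band at about 14–17 kDa with little or no specific signal above it, making it a sound baseline for the sucrose-treated wells.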